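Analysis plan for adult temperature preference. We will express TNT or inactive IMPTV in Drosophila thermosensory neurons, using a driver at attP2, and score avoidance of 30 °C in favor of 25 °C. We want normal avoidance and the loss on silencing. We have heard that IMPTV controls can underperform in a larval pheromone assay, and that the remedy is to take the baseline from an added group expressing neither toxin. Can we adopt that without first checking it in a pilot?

Yes. The added group costs one cross and measures normal behavior directly. Larvae expressing IMPTV under R58F10-GAL4 are less attracted to dilute synthetic pheromone than non-expressing larvae, while outperforming TNT larvae, so IMPTV alone understates normal behavior there. Whether our adults share that shortfall is something the main experiment will itself reveal.

Flies carrying UAS-TNT and empty attP2 will be tested alongside both expressing groups, with matched backgrounds and identical temperatures. Their mean avoidance is B, the IMPTV mean is I, and the TNT mean is T.

We will estimate the total deficit as B − T and any loss without cleavage as B − I. Insofar as backgrounds and expression levels agree, I − T will estimate synaptic block. All three will carry confidence intervals, and we will describe IMPTV flies as normal only if the interval for B − I is narrow and near zero.

We will proceed with three genotypes from the first session and report B as normal avoidance.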